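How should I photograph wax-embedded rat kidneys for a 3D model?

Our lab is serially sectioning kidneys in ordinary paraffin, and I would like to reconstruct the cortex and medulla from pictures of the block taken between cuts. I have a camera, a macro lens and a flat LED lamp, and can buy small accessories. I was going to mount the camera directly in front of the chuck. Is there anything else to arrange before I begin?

From the front you will see down into the wax, so each frame will include kidney you have not cut yet. Try an oblique setup on a spare block. It comes from qualitative work on brain, so you need to establish whether it separates cortex from medulla.

Buy a linear polarizer. Put the lamp on the left and the camera on the right, both about 57° from the face's normal (Brewster's angle), and rotate the filter until the surface glare is brightest. Don't stop there, because that picture will probably be mostly blade tracks.

The important move is to lift the lamp a few degrees, angling it down, while the camera and filter stay put. Shoot one face at several heights. You want the best tissue contrast you can get before submerged edges start appearing. Live with the remaining tracks and filter them afterward.

Identify the regions from a matching stained section, since in brain this small move can swap which tissue looks brighter. Finally, photograph a grid in the cutting plane to correct foreshortening, ideally using a telecentric lens and an affine fit.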